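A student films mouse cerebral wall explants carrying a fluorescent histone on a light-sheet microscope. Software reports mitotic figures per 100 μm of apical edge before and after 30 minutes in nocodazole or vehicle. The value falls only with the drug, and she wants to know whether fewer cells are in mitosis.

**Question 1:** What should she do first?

Measure apical expansion and multiply the treated density by it. The factor is the after/before length between identical landmarks, divided by the corresponding vehicle ratio.

**Question 2:** Why is the software's value insufficient?

Nocodazole can thin the wall and lengthen its edge about 1.2–1.3-fold, diluting an unchanged number of mitoses by roughly 20%. Only a difference that survives correction suggests altered mitosis or migration.

**Question 3:** Can she simply assume a factor of 1.25?

No. Evidence across laboratories is mixed, so she should trace the edge in her own movies.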